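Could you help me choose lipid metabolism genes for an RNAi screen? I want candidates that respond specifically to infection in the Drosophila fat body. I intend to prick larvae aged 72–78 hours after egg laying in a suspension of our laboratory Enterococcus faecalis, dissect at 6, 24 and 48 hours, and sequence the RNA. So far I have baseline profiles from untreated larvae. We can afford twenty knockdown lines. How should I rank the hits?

Your ranking depends on recovering undamaged fat body, so first move the puncture into mineral oil. These larvae are pressurized and regularly expel gut and fat body when pricked in PBS. Expect that in your suspension too, however fine the needle. You could otherwise spend your twenty lines on responses to organ damage.

1. Plan unwounded, sterile wound and infected groups for each time point. Injury alone activates immune signaling and can move lipid transcripts much as infection does.
2. Pipette 50 µL of mineral oil onto roughly eight stacked parafilm sheets.
3. Rinse the larvae. Briefly dip the infection group in E. faecalis at an OD600 of 10 in PBS, then move them into oil, where the coating remains infectious. Put both control groups straight into clean oil.
4. With the site submerged, prick the two injury groups laterally in abdominal segment 7 or 8. Use tungsten sharpened to about 1 µm.
5. Hold all three groups in oil on ice for ten minutes, then give them fresh food.
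6. Reject animals with escaped tissue, and dissect pricked larvae only if a melanized clot marks the site.

Rehearse this before paying for libraries, because the benefit of oil has been observed but not quantified. Score protrusion after chilling and survival a day later, and size your collections accordingly. If protrusion is frequent, check oil coverage and then needle depth. Verify infection by measuring bacterial 16S rRNA against a host reference transcript, using uninfected larvae to establish the gut flora background. Induced immune genes are insufficient proof.

Finally, rank genes by the size and consistency of their difference between infected and sterile wound samples at matching times. Use the sterile versus unwounded comparison to flag injury responses. Your existing profiles cannot replace those controls, since the animals experienced neither oil nor cold.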